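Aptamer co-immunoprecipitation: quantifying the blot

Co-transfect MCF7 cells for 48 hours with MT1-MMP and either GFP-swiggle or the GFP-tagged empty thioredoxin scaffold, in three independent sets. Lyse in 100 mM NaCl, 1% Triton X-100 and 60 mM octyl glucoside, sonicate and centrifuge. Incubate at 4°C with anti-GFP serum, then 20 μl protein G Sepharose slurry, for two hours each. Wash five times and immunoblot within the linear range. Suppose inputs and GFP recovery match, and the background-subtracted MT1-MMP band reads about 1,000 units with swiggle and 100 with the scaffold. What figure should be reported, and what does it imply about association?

Following the protease from the cell, the first place you could lose it is the pellet. Triton with octyl glucoside and sonication should solubilise it well, including much of the raft-associated pool, and your matched inputs show that both pull-downs start with the same amount. Once the membranes dissolve, though, proteins from different compartments can meet, so some binding could form during the four hours of incubation. That is a real possibility, but it affects where you can say the association occurred, not the measured enrichment.

Next, the protease could stick to the Sepharose, the antiserum, GFP or thioredoxin. All of these are present in the scaffold sample, which puts that background at about 100 units. To explain your result, it would have to be ten times higher with swiggle despite equal inputs and bait recovery. Aptamer sticking to the beads would not do it either, since you are deliberately capturing the aptamer, and the protease would still have to come with it. Nonspecific bead binding is therefore an unlikely explanation.

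Some complex will then stay in the supernatant or dissociate during the five washes. The final band represents only what survives, so it cannot give you an affinity or the fraction bound in cells. These losses would tend to understate binding, and would not create the preference for swiggle.

I would report about tenfold enrichment of MT1-MMP with GFP-swiggle over the empty scaffold, calculated as 1,000/100. Matching inputs and GFP recovery mean that normalisation leaves this unchanged. Give the ratio for each of the three sets and their spread, since the weaker band limits the precision. The result supports a specific association that depends on the inserted peptide and survives these lysis and wash conditions, although it does not by itself establish direct contact or binding in intact cells.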